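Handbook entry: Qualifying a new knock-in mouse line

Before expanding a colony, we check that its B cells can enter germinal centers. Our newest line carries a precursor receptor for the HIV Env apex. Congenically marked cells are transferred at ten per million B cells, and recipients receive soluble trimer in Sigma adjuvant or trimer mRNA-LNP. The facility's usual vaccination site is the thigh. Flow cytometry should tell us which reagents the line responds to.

1. Confirm splenic precursor frequency in spare recipients and immunize 24 hours after transfer, because poor engraftment can mimic unresponsiveness.
2. Mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes.
3. **Inject the whole mixture intraperitoneally.** A dose that primes by this route may barely recruit rare cells from muscle, so a responsive line could fail qualification.
4. Give another group 10 μg of mRNA-LNP in 100 μL total across the thighs, within approved volume limits. This format works in muscle.
5. Include a thigh protein group as a route control. Evidence for the route effect covers only one trimer and adjuvant, so new combinations need both routes piloted.
6. On day 13, take spleens from intraperitoneal recipients and inguinal nodes from the others, since the injection site determines where responses develop.
7. Express donor cells as a percentage of germinal center B cells, using antigen and epitope-knockout probes to establish specificity.
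8. Before recording a failure, check epitope-specific IgG and an intraperitoneal control with about 100 precursors per million. Host germinal centers cannot show that the apex arrived intact.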